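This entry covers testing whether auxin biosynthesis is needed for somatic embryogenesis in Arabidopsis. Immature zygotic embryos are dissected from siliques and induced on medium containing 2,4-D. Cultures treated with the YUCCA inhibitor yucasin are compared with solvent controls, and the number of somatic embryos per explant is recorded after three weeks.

The usual design applies inhibitor from dissection, but yucasin can then kill every explant, mimicking blocked embryogenesis.

1. Culture all explants for one day without yucasin, because this allows survival.
2. Transfer them to yucasin or matched solvent, moving both groups to equalize handling.
3. Score survival separately from yield, because dead tissue always scores zero.
4. Treat a zero from directly plated explants of unknown survival as inconclusive, and repeat from step 1.

The lethality is one laboratory's observation, which you can check by comparing immediate and delayed exposure.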